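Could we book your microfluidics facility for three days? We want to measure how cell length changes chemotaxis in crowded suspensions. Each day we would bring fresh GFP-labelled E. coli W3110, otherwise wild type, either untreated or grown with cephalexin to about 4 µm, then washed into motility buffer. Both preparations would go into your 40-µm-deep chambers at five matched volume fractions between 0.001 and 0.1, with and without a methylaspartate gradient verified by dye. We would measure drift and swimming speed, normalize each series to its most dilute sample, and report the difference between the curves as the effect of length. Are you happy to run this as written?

Several parts of this design hold up. Cells washed into motility buffer should grow and divide very little, so the length difference should persist after cephalexin is removed. Methylaspartate is essentially not metabolized, so dense suspensions should not erase the gradient reported by the dye. Oxygen could run short at a volume fraction of 0.1, but that would show in the swimming speeds already being measured.

The harder question is whether the cells remain separate swimmers once concentrated. Wild-type W3110 carries flu, which encodes antigen 43, a surface adhesin that binds to itself on neighbouring cells. Swimming promotes the collisions that let these cells stick, and collisions become much more frequent as density rises. In the crowded chambers, a substantial share of the population could therefore end up in clumps. Counting those cells would lower the apparent drift, while excluding them would leave a selected population swimming at less than the nominal volume fraction.

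Normalizing to the most dilute sample would not correct this, because that is where aggregation is weakest. Nor is it likely to cancel between preparations, since longer cells offer more contact area and collide differently. Antigen 43 also switches on and off heritably, so the sticky fraction can vary among fresh cultures. The curves could thus separate through adhesion, and the difference would be read as an effect of length on chemotaxis. Neither the dye nor mean speed would distinguish these explanations.

Aggregation is a likely enough confound, although its size here is uncertain, that the experiment should not run as written. The three days should be booked once a flu deletion in the same GFP background is available for both preparations, with a brief microscope check that both stay dispersed at the highest density for the duration of a measurement.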